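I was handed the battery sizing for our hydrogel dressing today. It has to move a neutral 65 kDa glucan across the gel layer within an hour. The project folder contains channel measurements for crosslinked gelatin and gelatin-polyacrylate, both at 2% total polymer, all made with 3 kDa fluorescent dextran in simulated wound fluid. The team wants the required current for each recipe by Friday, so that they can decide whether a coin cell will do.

The glucan is about twenty times the mass of the tracer, and both must pass through the network. I can't assume they share a mobility, or apply one correction to both recipes. Large molecules may run at roughly half speed in gelatin but about half again as fast in the blend. Using the folder's values could leave one design underpowered and the other oversized.

That pattern rests on little evidence, and other labs' findings are mixed, so I'll check our gels directly. I need neutral 3, 10 and 70 kDa dextrans in both, with three channels apiece, in the same wound fluid. I'll measure resistance to get E = IR/L, follow the fronts for equal times with and without current, and take μ = (v_on − v_off)/E.

The 70 kDa values go into the budget. For thickness d and time t, the required field is d/(μt), so the current is I = d²/(μtR), with R now measured across the dressing's gel layer. Multiplying by one hour gives the minimum battery capacity.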